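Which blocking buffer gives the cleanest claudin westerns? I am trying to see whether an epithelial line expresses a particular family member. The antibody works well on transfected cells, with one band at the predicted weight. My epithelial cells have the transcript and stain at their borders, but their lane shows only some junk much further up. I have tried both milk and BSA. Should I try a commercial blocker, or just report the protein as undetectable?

Test that upper band before trying to wash it away, because it may be your protein. Claudins form assemblies, some of which stay together during SDS-PAGE. Claudin-23, for instance, can run at 32 kDa in transfected HeLa cells and around 130 kDa natively in T84 cells. A transfected control therefore cannot tell you what height to expect in your epithelium.

Make two independent knockdowns, or a knockout, in your own line. Harvest them and a non-targeting control at the same confluence and differentiation. Use a gel and transfer suitable for about 15 to 250 kDa, and view the whole lane. If the upper band falls with depletion, along with the border staining, quantify it. If it holds steady despite good depletion, it probably is junk. Many native claudins do run as monomers, and the claudin-23 example has limited backing, so you need this check.

Dividing the band's mass by the monomer mass gives only a rough subunit count. Report a validated high band as consistent with an SDS-stable oligomer, and state how you lysed, reduced and heated the samples.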